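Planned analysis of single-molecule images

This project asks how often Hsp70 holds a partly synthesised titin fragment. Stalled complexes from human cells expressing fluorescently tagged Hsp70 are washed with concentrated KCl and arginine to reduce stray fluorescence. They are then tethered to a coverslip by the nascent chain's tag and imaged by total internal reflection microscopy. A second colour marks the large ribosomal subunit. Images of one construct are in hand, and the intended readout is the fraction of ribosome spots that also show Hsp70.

A two-colour spot places Hsp70 somewhere on the particle, but cannot resolve titin from ribosome. The wash can dislodge the small subunit and may thereby create chaperone sites on the large one. The colocalised fraction will therefore not be presented as a floor for titin binding until three questions are answered.

Is the 40S still there? We will blot the imaged material for proteins of both subunits, using intact 80S as a reference, and for eIF6. A 40S deficit with eIF6 present signals a bare interface.

Does the fraction follow the chain? We will image identically washed constructs ending before and after a complete domain emerges. Equal fractions would implicate something they share.

What does Hsp70 touch? This answer carries the most weight. A bulk aliquot, freed of arginine, will undergo crosslinking mass spectrometry with all particle components in the search. Titin must give links of its own, for instance at the tunnel exit, for a negative result to count.

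A constant fraction with links confined to ribosomal proteins such as eL24 will be scored as likely background. A changing fraction with titin links will support binding. Because the proposed mechanism is little tested and crosslinking misses some contacts, claims about cells will await imaging of mildly washed particles.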